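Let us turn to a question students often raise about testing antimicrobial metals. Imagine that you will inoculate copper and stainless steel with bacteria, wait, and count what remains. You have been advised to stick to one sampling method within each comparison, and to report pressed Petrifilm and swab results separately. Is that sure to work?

Yes, it keeps a change of sampler from being mistaken for a change in killing. What it gives you is a reduction measured by a stated method. Which method comes nearer the true number of survivors remains an open question.

Here is why the advice matters. With some strains of Staphylococcus aureus and Pseudomonas aeruginosa, pressing film onto copper gives higher counts than swabbing. Think in hundreds of times, though we are surer of the direction than the size. This happens on solid copper-nickel, on a copper-nickel coating and on a copper decal, at exposures from half an hour to two hours. Yet on steel, with plenty of cells, the methods almost coincide. Validate there, swap freely, and you can move copper's apparent kill by several logs. Nor can you multiply your way out, because one product's gap can go from a few-fold to beyond ten thousand-fold in thirty minutes.

So choose your method beforehand. To see how much the choice matters, spread 100 µL of inoculum over separate 20 cm² areas of each metal, and sample by both methods at matched times. For each method, subtract the log10 copper count from the log10 steel count. Write any zero as below detection.

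Would you like the freedom to use either? Then test for it. Take one inoculum that yields dozens of colonies per film, and apply it to no fewer than three copper areas per method, with steel controls that are just as countable. After your normal exposure, press film onto one set. Swab the other, and at once plate all its liquid on Petrifilm. If steel disagrees, mend your technique. If copper agrees, either procedure serves for that product, inoculum and time. If it doesn't, keep them apart.

For your own experiment, put one method in the protocol today and name it beside every number.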